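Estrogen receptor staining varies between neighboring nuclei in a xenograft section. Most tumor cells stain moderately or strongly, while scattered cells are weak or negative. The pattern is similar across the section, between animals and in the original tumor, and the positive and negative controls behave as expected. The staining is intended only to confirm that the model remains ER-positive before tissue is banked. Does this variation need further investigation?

No, this is the expected appearance of an ER-positive tumor. Receptor levels differ between neighboring cells with cell cycle stage and hormone-driven turnover, so scattered weak or negative nuclei are normal. The match to the original tumor, consistency between animals and appropriate controls all support going ahead with banking.

Record the tissue as ER-positive, with an estimated percentage of positive tumor nuclei and their predominant intensity. Leave mouse stromal cells and necrotic areas out of the estimate. A majority staining moderately or strongly is far above the clinical threshold of 1%.

It is worth saving a representative image with the passage number, antibody clone, fixation time and whether the host received estradiol, since supplementation can itself lower staining intensity. That gives you a fair baseline when the tissue is revived.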